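A step energetic or reactive enough to reveal molecules can also make new ones. In aerosol mass spectrometry, a laser vaporizes soot for measurement. With smoke from smoldering vegetation, it probably also chars organic matter, so the instrument reports far more soot than the air contained.

Similarly, biochemists detect extra sulfur on proteins with a bulky tag that slows them on gels. Tagging can turn linked pairs into single subunits, probably by cleaving sulfur bridges, so the unlinked form is overcounted.

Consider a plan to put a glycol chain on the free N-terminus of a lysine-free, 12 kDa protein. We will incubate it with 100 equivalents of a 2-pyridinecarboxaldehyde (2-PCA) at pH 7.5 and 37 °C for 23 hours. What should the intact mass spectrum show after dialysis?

The aldehyde, like the laser and the tag, may exceed its assignment. Double labeling is possible, and the single-label peak may overstate the intended product. This is because 2-PCAs can leave persistent adducts at sites other than the terminus or lysine, although the evidence covers only one scaffold.

Selectivity and stability belong to the protein–reagent pair, so first screen several 2-PCAs alongside a triazolecarbaldehyde and an oxazoline. Compare spectra before and after a day's cold dialysis. If extra labels remain, locate the single label by tandem mass spectrometry or abandon that reagent. Track losses for up to a week, and select by correctly placed single label at the time of use.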